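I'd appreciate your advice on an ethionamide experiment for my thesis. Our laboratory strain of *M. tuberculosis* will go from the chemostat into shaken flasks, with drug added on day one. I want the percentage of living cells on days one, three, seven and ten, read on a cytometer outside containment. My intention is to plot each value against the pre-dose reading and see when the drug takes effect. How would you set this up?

Add untreated flasks for every sampling day. Chemostat-derived H37Rv in shaken CMM Mod2 reads about 90–95% calcein-only while young, but loses calcein-only cells after about four days without any drug, mostly through double staining. Assume provisionally that your culture does likewise. Your proposed plot would count that ageing as ethionamide action.

Reconstitute a calcein violet-AM aliquot in 25 µl DMSO just before use. Put 0.5 µl, plus 1 µl of 20 µM Sytox green, into 100 µl of culture for an hour at 37°C away from light. Then pellet, fix in HBSS with 4% formaldehyde for 30 minutes, and satisfy your validated inactivation rules before removal.

Use unstained cells for the calcein cutoff, stained young untreated cells for the live gate, and stained heat-killed cells for the dead gate. Young, killed and equally mixed samples should give about 90%, almost no and 50% live cells. Don't excuse a much lower young reading as poor dye entry. Examine gates, age, dye freshness and clumping.

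Plate alongside, since calcein-positive cells can be unculturable, and date the staining effect from when treated flasks fall below same-day controls.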